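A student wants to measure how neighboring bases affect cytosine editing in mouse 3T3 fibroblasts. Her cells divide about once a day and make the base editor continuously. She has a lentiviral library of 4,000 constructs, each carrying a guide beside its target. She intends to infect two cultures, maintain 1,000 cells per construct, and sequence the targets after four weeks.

**1. Will four weeks give her the most editing?**

It may not. Edits are permanent, but if the editor slows growth, cells with little activity outgrow edited ones. From about three weeks, measured editing can fall and replicates can diverge. High coverage limits random drift but cannot stop selection.

**2. When should she collect cells?**

She should plan on days 10, 14 and 17, adding days 3, 6, 21 and 27 to reveal the rise and any fall. That timing rests on one human cell line, and toxicity is an unproven explanation, so her fibroblasts need their own check.

**3. How does she turn those samples into efficiencies?**

Using guides with at least 100 reads in every compared sample, she plots mean C-to-T editing at protospacer positions 4–8 by day. She keeps consecutive days near the maximum where replicates and neighboring days agree. Within each culture, she divides summed edited reads by summed total reads for each guide and position. She rechecks agreement, merges the cultures, and divides by each guide's correctly paired fraction, measured by sequencing guides and targets together early on.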